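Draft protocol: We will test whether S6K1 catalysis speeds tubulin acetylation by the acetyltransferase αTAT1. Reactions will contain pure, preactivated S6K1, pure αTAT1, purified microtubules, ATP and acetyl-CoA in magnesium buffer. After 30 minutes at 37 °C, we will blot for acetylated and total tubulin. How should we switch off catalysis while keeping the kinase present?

Comments: Disabling one activity can disturb a protein's other jobs, so that the activity gets too much credit. In cells, PF-4708671 carries this risk. Unlike stress, it raises S6K1's Thr389 phosphorylation while blocking catalysis, possibly draining a cytoplasmic form that supports acetylation.

That requires an upstream kinase to add the phosphate, and any relocation requires compartments. Your tubes contain neither, so ordinary inhibition will serve.

1. Preincubate S6K1 with a dilution series of PF-4708671 or matched vehicle.
2. Confirm inhibition on an S6 peptide at your working ATP concentration.
3. Run the acetylation reactions, including the usual kinase-free blanks with and without drug.
4. Compare acetylated-to-total tubulin ratios between drug and vehicle.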